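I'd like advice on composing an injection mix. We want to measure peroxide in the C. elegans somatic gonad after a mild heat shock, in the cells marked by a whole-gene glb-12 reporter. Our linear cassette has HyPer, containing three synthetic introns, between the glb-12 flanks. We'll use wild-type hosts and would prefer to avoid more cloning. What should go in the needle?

Start from what was removed to make room for the sensor. Exchanging a gene's coding region also takes out the noncoding sequence threaded through it, which may help decide where expression occurs. HyPer has displaced the glb-12 introns, so cassette and marker alone would give you transgenic worms with nothing to measure in the gonad.

Those flanks need the native introns in this tissue, even when synthetic ones are present. Happily, loose fragments suffice, probably because they end up in the same array.

Make three short products from genomic DNA: intron 1, introns 2 and 3 together, and intron 4. Purify them and use 2–6 ng/µL of each, with cassette at 50 ng/µL and myo-2p::mCherry at 2.5 ng/µL. Screen at least ten animals from several lines, and measure only those with distinct HyPer signal in the somatic gonad.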